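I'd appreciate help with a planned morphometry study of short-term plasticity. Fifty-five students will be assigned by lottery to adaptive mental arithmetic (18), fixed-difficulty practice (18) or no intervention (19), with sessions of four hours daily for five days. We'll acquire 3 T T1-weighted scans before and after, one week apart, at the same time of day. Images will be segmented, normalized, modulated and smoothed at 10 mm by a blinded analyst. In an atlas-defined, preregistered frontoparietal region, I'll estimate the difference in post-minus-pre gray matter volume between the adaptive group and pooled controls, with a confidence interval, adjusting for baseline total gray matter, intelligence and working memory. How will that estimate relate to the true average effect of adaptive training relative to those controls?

Your estimate should be essentially unbiased for the average effect on measured gray matter volume, relative to that mix of controls, although it will be fairly imprecise.

Groups this small can differ in regional volume at baseline, which raises the question of regression to the mean. However, you are allocating by lottery without selecting on volume, so any imbalance is equally likely to push either way, and the confidence interval already allows for that chance variation. Matched scan times and blinded processing keep the measurement comparable across groups. With 18 versus 37 students, expect a 95% interval of roughly ±0.6 residual standard deviations of the change score.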